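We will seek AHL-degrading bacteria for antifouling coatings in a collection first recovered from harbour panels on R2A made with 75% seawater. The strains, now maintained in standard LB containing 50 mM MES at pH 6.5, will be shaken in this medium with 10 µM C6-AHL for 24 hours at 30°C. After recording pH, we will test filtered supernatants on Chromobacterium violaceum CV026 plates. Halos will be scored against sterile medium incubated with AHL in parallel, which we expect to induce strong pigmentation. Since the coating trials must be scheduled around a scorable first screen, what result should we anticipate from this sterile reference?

The main way a sterile reference loses AHL is through opening of the lactone ring, which accelerates with alkalinity and warmth. Seawater medium could be alkaline enough to matter, but that was only used for the original isolation. Your incubation is in LB held at pH 6.5 by 50 mM MES, well within its buffering range. At that pH and 30°C, I'd expect most of the C6-AHL to survive a day.

Could the reference drift anyway? LB turns alkaline when growing bacteria consume amino acids and release ammonia, and nothing is growing in this flask. Dense test cultures might strain the buffer and mimic enzymatic degradation, but your pH readings will reveal that, and it has no bearing on the sterile medium.

Then there is whether the surviving signal will register. C6-AHL is the molecule CV026 responds to particularly well, and 10 µM leaves room for modest losses in an ordinary well assay. It isn't appreciably volatile, and its short chain makes loss to plastic or filters much less troubling than with long-chain AHLs. Salt carried onto the plate might have inhibited the reporter had you used seawater, but standard LB suits it, and a small volume of mildly acidic MES should do little to its growth or pigment. Spent cultures may contain inhibitors that the reference lacks, though again that concerns the interpretation of individual hits.

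I therefore expect, with high confidence, a clear, strong purple halo from the sterile reference after the 24 hour incubation, perhaps slightly smaller than freshly diluted AHL would give. That should be a good baseline for scoring reduced or absent halos, so run the screen as designed and schedule the coating trials around it.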